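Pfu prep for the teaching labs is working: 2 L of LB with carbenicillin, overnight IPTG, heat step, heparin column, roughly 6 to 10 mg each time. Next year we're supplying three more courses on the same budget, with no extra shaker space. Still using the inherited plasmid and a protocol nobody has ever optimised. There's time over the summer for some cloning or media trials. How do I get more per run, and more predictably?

I'd try autoinduction first, assuming a T7/lac plasmid in a BL21(DE3) strain. It often gives several times the biomass of LB and removes induction timing as a variable. Use ZYM-5052, 400 mL per 2 L baffled flask, inoculated 1:1000. Grow for four hours at 37 °C, then about 20 at 25 °C. Compare it at 50 mL scale with your current method and with Terrific Broth (0.5 mM IPTG at OD 1.5), which also suits hosts that can't use lactose.

For predictability, start from fresh transformants, grow starters with 0.5% glucose and freeze single-use seed stocks. Even carbenicillin gets degraded, so patch colonies from harvest onto selective plates to check retention.

Sequence the plasmid before cloning anything. If retention or expression is poor, put a codon-optimised gene into a kanamycin pET vector, using 100 µg/mL in these media. For a native Pfu gene, Rosetta 2(DE3) supplies rare tRNAs without recloning.

Scale the purification too, or the extra yield will disappear there. Use 5 to 10 mL of buffer per gram of cells, time 20 minutes from when the lysate reaches 75 °C, and check the heparin flow-through.

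Finally, titrate each batch in the students' actual PCR and store it in 50% glycerol at -20 °C. Homemade Pfu is often used in excess, so dilution alone might cover the new courses.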